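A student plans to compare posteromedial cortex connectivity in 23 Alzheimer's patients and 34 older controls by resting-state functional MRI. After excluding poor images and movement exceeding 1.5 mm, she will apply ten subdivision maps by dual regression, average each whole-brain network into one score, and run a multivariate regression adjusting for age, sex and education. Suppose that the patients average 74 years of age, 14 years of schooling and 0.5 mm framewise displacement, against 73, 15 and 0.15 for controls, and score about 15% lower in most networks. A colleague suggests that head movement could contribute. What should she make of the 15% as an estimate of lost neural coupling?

She should not treat the 15% as an estimate of lost neural coupling. It mixes any disease effect with a motion effect that could account for a substantial share of it.

The patients move more than three times as much as the controls, and displacements of a few tenths of a millimetre are enough to distort correlations. The 1.5 mm cutoff leaves such movement in, and adjusting for age, sex and education, which are already similar, does not remove it. Motion adds noise and tends to weaken long-range coupling relative to local coupling, so it could lower scores across many distributed networks at once. The likely bias is an exaggerated deficit, although shared artefact can also inflate some correlations.

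She should regress out motion and nuisance signals, censor high-motion frames, and check whether scores track displacement within each group. She should then compare motion-matched subsets and add displacement as a covariate, recognising that adjustment is unreliable if the groups barely overlap. A deficit that survives matching would be much more credible.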